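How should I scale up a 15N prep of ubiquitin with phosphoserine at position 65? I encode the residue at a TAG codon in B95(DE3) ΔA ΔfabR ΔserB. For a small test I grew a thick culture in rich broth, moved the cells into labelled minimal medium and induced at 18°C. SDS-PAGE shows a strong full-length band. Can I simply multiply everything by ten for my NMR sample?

**Best answer:** Change the protocol first. Your strain lacks release factor 1, so near-cognate tRNAs can fill TAG with ordinary amino acids. After dense growth and transfer, up to 90% of that handsome band may lack phosphate.

Dilute a non-inducing starter 1:100 straight into complete labelled medium, such as Celtone complete. Induce at OD600 0.6–0.8 without concentrating the cells, and express at 37°C, going towards 25°C only for solubility. Roughly 80–90% phosphorylation is achievable, but sites may differ, so check yours on a Phos-tag gel beside unmodified ubiquitin.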